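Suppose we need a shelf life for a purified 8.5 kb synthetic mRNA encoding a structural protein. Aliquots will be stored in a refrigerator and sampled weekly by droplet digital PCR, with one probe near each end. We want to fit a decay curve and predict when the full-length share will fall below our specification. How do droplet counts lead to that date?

First validate on RNA of known integrity, because one-step and two-step reverse transcription can both mimic breakage, and results differ between labs. Start with one-step, since hexamer- or oligo(dT)-primed two-step can halve apparent integrity, bringing expiry forward.

Molecules enter droplets randomly, so a negative fraction q implies −ln(q) copies per droplet. Calculate A and B from each end's negatives, and T from double negatives. A + B counts linked molecules twice and T counts them once, so L = A + B − T.

Once the standard's intact fraction, 2L/(A + B), matches electrophoresis, fit your samples' fractions against time.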